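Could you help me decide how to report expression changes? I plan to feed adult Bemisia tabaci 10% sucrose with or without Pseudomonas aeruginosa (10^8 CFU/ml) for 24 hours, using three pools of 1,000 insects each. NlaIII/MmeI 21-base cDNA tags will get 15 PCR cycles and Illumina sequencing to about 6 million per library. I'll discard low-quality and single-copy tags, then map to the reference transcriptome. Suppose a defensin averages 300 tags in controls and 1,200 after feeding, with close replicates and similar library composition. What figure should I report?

Report a fourfold increase in defensin transcript abundance, or a log2 fold change of +2, after 24 hours of feeding on P. aeruginosa relative to sucrose alone. With about 6 million tags per library, that is roughly 50 versus 200 tags per million. Use the actual normalised library sizes for the final figure, and give the confidence interval and adjusted P value from a count-based analysis of your three pools per group.

Sequencing to this depth could miss very rare transcripts, but that has no bearing on a gene counted hundreds of times in each library. Sampling error is roughly 6% on 300 tags and 3% on 1,200, which is tiny beside a fourfold difference. Deeper sequencing would add rare genes to your list while leaving this ratio essentially unchanged, and discarding single-copy tags barely affects it. Your close replicates show that the response is consistent between pools, and the similar library composition means that it isn't produced by a few abundant transcripts shifting the totals.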